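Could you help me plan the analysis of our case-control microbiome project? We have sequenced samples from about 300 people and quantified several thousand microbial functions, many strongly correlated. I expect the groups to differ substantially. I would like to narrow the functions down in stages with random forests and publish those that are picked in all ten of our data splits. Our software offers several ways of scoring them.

Use Gini importance, averaged over about 20 forests per split, varying their seeds and validation subsets. Keep functions above the sorted curve's knee, refit for up to five rounds, and intersect the splits after each. Unanimity punishes unstable rankings, and SHAP may leave nothing despite comparable accuracy. Because findings elsewhere are mixed, run SHAP on those splits too and compare how consistently functions recur. With groups as distinct as you expect, later rounds can lose informative functions at no cost in performance. If your best-scoring round leaves very few, consult the preceding ones.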